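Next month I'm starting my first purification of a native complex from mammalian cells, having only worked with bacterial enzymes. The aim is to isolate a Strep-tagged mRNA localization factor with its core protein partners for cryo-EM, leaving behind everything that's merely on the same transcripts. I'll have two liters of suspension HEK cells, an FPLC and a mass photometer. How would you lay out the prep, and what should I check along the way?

I'd use Strep capture, on-resin RNA digestion and gel filtration, making grids the same day. Pilot with 100 mL first, since yields may be only micrograms.

1. Dounce in cold 50 mM HEPES pH 7.5, 150 mM KCl, 2 mM MgCl2, 0.5 mM TCEP and 0.2% NP-40 with protease inhibitors. Wash the cells beforehand and add avidin, because biotin from the medium competes for binding.

2. Add Benzonase at 50 U/mL, clarify at 20,000 g for 30 minutes and bind to 0.5 mL of Strep-Tactin XT for an hour.

3. Digest on the resin with Benzonase plus RNase I for 30 minutes at 20°C. Wash with 300 mM salt, then elute at 150 mM with 50 mM biotin and no detergent.

4. Run a Superose 6 Increase, using the 3.2/300 for small yields. Check fractions by SDS-PAGE and mass photometry at 10 to 20 nM.

5. Look for an A260/A280 near 0.6. Packed mRNPs can resist nucleases, so also check a known target by RT-qPCR, and use mass spec to identify partners that persist as RNA falls, against an untagged control.

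High salt during digestion may expose shielded RNA, so in the pilot also compare 150, 450 and 600 mM NaCl, each with and without 100 µg/mL RNase A (high salt inhibits Benzonase). Use the lowest salt that clears the RNA, since salt alone can strip real partners.

If digestion breaks up the core, add back a short localization element RNA once the nucleases are removed. If dilution does, try mild BS3 crosslinking after RNA removal.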